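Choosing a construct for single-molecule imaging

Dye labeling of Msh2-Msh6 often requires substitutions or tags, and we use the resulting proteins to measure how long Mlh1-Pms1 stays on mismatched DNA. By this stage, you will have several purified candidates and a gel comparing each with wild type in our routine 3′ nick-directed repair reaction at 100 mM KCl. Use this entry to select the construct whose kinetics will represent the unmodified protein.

1. Count storage buffers toward total KCl, because they can add tens of millimolar.
2. Compare candidates with wild type at 100 and 140 mM, because the lower concentration can hide faulty activation even in endonuclease-dependent repair. The upper figure is thinly supported, so reduce it if wild type declines.
3. Assay nicking at identical totals, since repair can understate defects.
4. Choose a construct whose background-corrected activity matches wild type throughout at least three experiments. Otherwise, your kinetics may describe a damaged protein.
5. Confirm complementation in yeast, because these assays miss some functions.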